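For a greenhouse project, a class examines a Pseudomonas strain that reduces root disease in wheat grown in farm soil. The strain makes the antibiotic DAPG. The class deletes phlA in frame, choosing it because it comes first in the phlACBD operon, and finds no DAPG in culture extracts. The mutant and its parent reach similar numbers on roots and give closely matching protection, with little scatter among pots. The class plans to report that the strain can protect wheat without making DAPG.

**Which kind of knockout would leave this claim in doubt?**

A phlD knockout would. PhlD makes phloroglucinol, and a cell lacking it still has PhlABC to turn phloroglucinol from its surroundings into DAPG. A blank culture extract would then say little about production on roots. Resolving that requires blocking the later conversion and testing the strains with added phloroglucinol.

**Does the class's mutant leave that route open?**

It does not. Although phlA is first in the operon, its protein acts after phloroglucinol in the chemical pathway, as an essential part of the complex that produces DAPG. The class has therefore already blocked the downstream conversion, in the very strain whose behavior it wants to explain. Phloroglucinol from soil cannot get around that block.

**How should the report read?**

The planned interpretation stands. The class should present the protection estimates with their uncertainty, the root counts and the extract analysis, and conclude that this strain's DAPG production is probably dispensable for protecting wheat in this soil. The claim applies to the conditions tested.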